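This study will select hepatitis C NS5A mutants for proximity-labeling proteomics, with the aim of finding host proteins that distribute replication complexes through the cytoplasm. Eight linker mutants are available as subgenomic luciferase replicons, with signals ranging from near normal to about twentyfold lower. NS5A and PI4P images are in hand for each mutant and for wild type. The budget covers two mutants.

**Comparators.** Ranking by difference from wild type could simply select the weakest replicons. Each impaired candidate will therefore be reimaged at 72 hours beside two equally impaired domain II mutants, wild type and a polymerase-dead control.

**Matching.** Replication will be calculated as (72-hour luciferase / four-hour luciferase), divided by the wild-type ratio. Comparators must match on both this value and NS5A protein level.

**Outcomes.** The primary outcome is median punctum distance to the nuclear outline in each randomly sampled positive cell. PI4P counts are secondary, because they can fall in impaired replicons whose distribution is normal.

**Selection.** An impaired candidate advances if its distribution shifts while its comparators resemble wild type. Shared shifts will be classed as unproven. Selection does not establish that the shift causes the replication defect.

**Supporting work.** NS3-5B plasmid results will neither qualify nor exclude a candidate without replicon confirmation, since plasmids can produce clustering absent from replicons and can disagree with each other. Because experience elsewhere is mixed, each selection must hold across independent electroporations before proteomics begins.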